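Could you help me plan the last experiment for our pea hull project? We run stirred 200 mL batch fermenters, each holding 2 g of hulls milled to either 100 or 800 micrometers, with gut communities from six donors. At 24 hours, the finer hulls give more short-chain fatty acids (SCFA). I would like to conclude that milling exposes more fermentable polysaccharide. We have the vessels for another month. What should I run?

That conclusion could credit nutrition with something particles do physically. Even inedible beads can raise SCFA modestly, with fine beating coarse, and a day in 5% glucose need not erase the difference. Findings across labs are mixed, so spend the month checking your own vessels.

Run washed 100 and 800 micrometer glass beads at 0, 2, 10 and 50 g per vessel. Above all, feed every one of these vessels the same soluble carbon, or low production will mask any response. Use 5% glucose, then a level that roughly reproduces your hull yields. Keep your six donors, stirring and sampling time unchanged.

Fit SCFA ~ bead size + bead mass + (1 | donor), looking for more SCFA with greater mass and smaller diameter. Set the fine-minus-coarse bead gap beside the hull gap at similar surface area, calculating bead area as 6 × mass / (density × diameter). The comparison is approximate, and a 50 g effect cannot simply be subtracted from a 2 g effect.

Leached alkali could mimic the response, so record sterile and inoculated pH and try another material. These checks, like the yield and area matching, are sensible but unvalidated.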